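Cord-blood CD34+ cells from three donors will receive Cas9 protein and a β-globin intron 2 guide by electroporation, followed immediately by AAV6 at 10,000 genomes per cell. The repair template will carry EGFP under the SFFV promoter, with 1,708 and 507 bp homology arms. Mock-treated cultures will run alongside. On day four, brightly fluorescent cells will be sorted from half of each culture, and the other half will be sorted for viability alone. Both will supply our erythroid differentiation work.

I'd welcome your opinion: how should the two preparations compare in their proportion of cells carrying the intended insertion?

Your two halves share donor, electroporation, vector exposure and passage through the sorter, so those effects should largely cancel. What doesn't cancel against the mock is fluorescence from unintegrated AAV, since SFFV can drive EGFP without insertion. To erase the enrichment, however, episomes would have to make cells about as bright as integrated copies do. In cycling CD34+ cells, episomal expression is generally dim and declining by day four, while integration produces a distinctly brighter population. Your bright gate exploits that difference, and an AAV-only culture would position it better than the mock.

Random integration can also give bright cells, but it would have to rival targeted repair in frequency. With an efficient, specific guide and these homology arms, it should account for a small minority.

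I would expect the bright preparation to contain a substantially higher proportion of correctly targeted cells, with most carrying the insertion on at least one allele. The viability-sorted half will retain the bulk frequency. As a rough illustration, 10–30% in bulk might become 80–90% after sorting, at the cost of fewer cells. Junction droplet digital PCR, with one primer outside the short arm, will quantify targeted alleles, and colony genotyping will give the proportion of cells.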